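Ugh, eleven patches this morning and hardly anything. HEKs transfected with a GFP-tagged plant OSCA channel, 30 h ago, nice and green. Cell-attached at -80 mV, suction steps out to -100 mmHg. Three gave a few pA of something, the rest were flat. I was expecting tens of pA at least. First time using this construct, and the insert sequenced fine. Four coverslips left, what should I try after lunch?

Try harder suction first. Many OSCAs have high thresholds, so your few pA at -100 mmHg could be the foot of the activation curve.

- On the first coverslip, step to -150 or -200 mmHg, or until rupture, with 500 ms pulses about 10 seconds apart. Use larger pipettes, around 1.5 to 2.5 MΩ, for more channels and more tension at a given pressure. A high potassium bath will zero the resting potential.
- Before patching, look at the GFP at high magnification. A green network without a rim suggests ER retention, my next suspect. Choose moderately bright cells with visible edge signal.
- If five or six patches stay flat up to rupture, try whole-cell with poking if you have a probe, since that samples more membrane. Some OSCAs respond only to stretch, so excised patches are worth a few attempts too.

Save two coverslips for tomorrow, when more channel may have reached the surface. If those fail, transfect an untagged version with separate GFP, alongside OSCA1.2 or Piezo1 as a positive control and GFP alone. HEKs have some native Piezo1, so don't count those few pA as OSCA yet.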